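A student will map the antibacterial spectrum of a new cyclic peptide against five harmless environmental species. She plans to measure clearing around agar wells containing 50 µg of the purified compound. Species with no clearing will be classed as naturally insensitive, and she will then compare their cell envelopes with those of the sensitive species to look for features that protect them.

Question 1. Why might her envelope comparison be misleading?

A sensitive species could land in the insensitive group, leaving her explaining protection that does not exist. One cyclic peptide inhibits a bacterium at a low dose yet produces no zone at ten times its best dose. The cause is unknown, and other pairings have to be checked individually.

Question 2. What should she measure before grouping the species?

On every lawn, she should test 0.05, 0.5, 5, 50 and 100 µg from one stock, in equal volumes, with triplicates and a solvent control. Simply switching to one low dose would fail, because too little compound also gives a blank.

Question 3. Suppose a species is inhibited at 5 µg but not at 50 µg. Where does it belong?

She should repeat both doses on one plate, then use intermediate doses to find the lowest active, best and highest active amounts. If confirmed, it belongs with the sensitive species. Only species blank throughout the series go in the group showing no inhibition in this assay.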